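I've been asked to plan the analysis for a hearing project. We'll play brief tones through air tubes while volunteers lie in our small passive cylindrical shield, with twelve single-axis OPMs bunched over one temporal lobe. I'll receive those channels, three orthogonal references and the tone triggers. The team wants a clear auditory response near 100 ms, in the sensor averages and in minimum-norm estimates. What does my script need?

Ordinarily I'd regress out the references and distrust any further step that shrank the response. That habit overlooks what happens to the noise. For the median nerve N20m on this sort of equipment, first-order homogeneous field correction takes away about half the sensor amplitude, yet generally improves signal-to-noise ratio (SNR) at sensors and sources. It removes whatever looks uniform over the array, and helps when noise loses proportionally more than signal.

That benefit isn't established for auditory responses, so I need my own comparison. I'll notch the mains, band-pass for the auditory response, exclude bad channels and do the regression. Then I'll branch the script, correcting one branch before epoching. Both get the same channels, trials and inverse method.

My score will be |peak mean − baseline mean| / baseline standard deviation, with the peak window on the auditory response. For each listener I'll note the top sensor and source-region scores and where they fall.

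If correction generally lifts SNR, with maxima around auditory cortex across listeners, I'll keep it even with smaller peaks. If the picture is mixed, I'll present both branches. Otherwise it goes.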